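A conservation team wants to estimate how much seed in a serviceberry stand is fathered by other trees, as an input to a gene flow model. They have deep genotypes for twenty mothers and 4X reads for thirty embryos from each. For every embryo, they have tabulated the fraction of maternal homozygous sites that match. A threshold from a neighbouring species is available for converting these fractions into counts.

An observed mismatch can come from either a foreign allele or background error, and that error can depend on the mother's genotype.

Let e be her background mismatch rate and p the fraction of her homozygous sites showing a paternal difference. Treating these as independent gives an expected match of approximately

M = (1 − e)(1 − p).

A score of 0.90 therefore fits both e = 0.10 with no foreign alleles and e = 0.02 with p near 0.08. Borrowing a threshold assumes a value for e, which equal ploidy, depth and chemistry cannot guarantee. Whole families could wrongly enter the model as gene flow.

To isolate e, we need samples where p = 0. Sequence one to three independent libraries of each mother's DNA at 4X alongside embryos. Their match estimates 1 − e. Pool only mothers whose replicates agree, and take each group's fifth percentile as its cutoff.

Repeat this for heterozygous sites, allowing for known clones scoring slightly lower. Count embryos failing both as outcrossed, and review homozygous-only failures, which may also have outside fathers. Divide by embryos scored. Because few replicates give uncertain cutoffs, check unusual families by seed flow cytometry before modelling.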